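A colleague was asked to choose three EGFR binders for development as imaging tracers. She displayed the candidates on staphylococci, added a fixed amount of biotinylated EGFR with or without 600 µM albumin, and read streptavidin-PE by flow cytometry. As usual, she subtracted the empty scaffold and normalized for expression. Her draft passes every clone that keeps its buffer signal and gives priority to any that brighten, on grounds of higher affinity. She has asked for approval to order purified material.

Review: The order should wait, because the pass mark assumes that an unaffected binder gives an unchanged signal. At this albumin concentration, binders can brighten through an assay effect that leaves the empty scaffold at background. A clone that merely keeps its signal could be partly blocked, and a brighter one need not bind more tightly.

The main repair is to add an unrelated EGFR binder that does not bind albumin, preferably with a different fold. Run it beside the candidates at 0, 30, 150, 300 and 600 µM albumin, holding EGFR constant. Include the empty scaffold and a binder of an irrelevant protein throughout, and rule out albumin binding by the expression tag.

Read those controls before ranking anything. Negatives that gain signal point to nonspecific staining. With quiet negatives, a gain common to candidates and reference belongs to the assay. A loss against a stable or rising reference points to competition.

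For each well, let S be background-corrected PE per unit of display. Obtain each clone's R by dividing S in albumin by S in buffer, then compute Q = R(candidate)/R(reference). Favor clones whose Q stays near one. The quotient has not been validated and presumes the same fold enhancement for both proteins, so use similar target occupancies and see whether a second reference gives the same shortlist. The brightening itself has little documentation, and these references will reveal how much occurs with EGFR.

Check declining clones against occupancy = T/[T + Kt(1 + A/Ka)], where T is free EGFR, A is free albumin, and Kt and Ka are the corresponding dissociation constants. A clean albumin-binding test at a few micromolar would not clear them.

In the revised draft, shared gains should read "binding retained." Reserve "higher affinity" for evidence from kinetics or from EGFR titrations in which each condition has its own fitted plateau.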